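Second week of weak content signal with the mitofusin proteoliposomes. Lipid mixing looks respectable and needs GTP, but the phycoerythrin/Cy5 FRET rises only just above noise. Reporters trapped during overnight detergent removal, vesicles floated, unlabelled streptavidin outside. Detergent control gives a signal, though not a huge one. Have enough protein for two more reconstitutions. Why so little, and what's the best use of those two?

Most likely too few vesicles contain reporter. At micromolar loading, a 100 nm vesicle traps only about one molecule and most 50 nm vesicles are empty, so many fusions are invisible. However, unlabelled streptavidin also suppresses the detergent control, so repeat that without it before spending any protein.

1. If that maximum is still weak, loading or detection is limiting. Compare it with known amounts of premixed free reporters, and check vesicle size by DLS.
2. If it is strong, the reaction may be stalling at hemifusion. Quench outer-leaflet NBD with dithionite, if that's your dye, and see whether inner leaflets still mix.
3. Contents may instead be leaking during fusion. A GTP-dependent signal that grows when you omit the unlabelled streptavidin points to this.

Optimise loading on protein-free vesicles, starting around 4 µM biotin-phycoerythrin and 8 µM Cy5-streptavidin, or double your current concentrations if you're already there. Use the first reconstitution for the best conditions, keeping the mitofusin density unchanged and including no-GTP and blocker-free detergent controls.

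If that works, use the second as a repeat. If loading is good but mixing stays poor, spend it on a higher mitofusin density with about 30% PE. If loading remains poor, switch to self-quenched sulforhodamine B at around 50 mM, which fills even small vesicles but needs its own leakage control.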